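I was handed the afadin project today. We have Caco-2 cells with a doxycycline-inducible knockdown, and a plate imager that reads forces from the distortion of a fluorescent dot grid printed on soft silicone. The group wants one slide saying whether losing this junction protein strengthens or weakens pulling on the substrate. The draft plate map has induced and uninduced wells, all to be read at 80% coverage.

Ordinarily I would match coverage and take one ratio, but its sign might hold only at that coverage. Controls can lose almost two thirds of their traction as a sheet closes. An unchanging knockdown could sit below them at 80% and above them at 100%. Support for that pattern is limited, so I need to check our line.

My plate map therefore needs four conditions: induced and uninduced, each at 80% and fully closed. I will pilot seeding so all are ready together after equal doxycycline exposure, then run three wells each on three independent occasions. Fields with small gaps stay out of the closed group.

With fixed reconstruction settings, I will take root mean square traction under cells, averaging by well and then by run. Each run gives ln(induced/uninduced) at both coverages. I want the closed value minus the open value, with its confidence interval.

The slide must show absolute traction against coverage, so we see who changed. Before calling either curve flat, I need tight intervals and signal above noise. I will also plot against density, since crowding could contribute.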